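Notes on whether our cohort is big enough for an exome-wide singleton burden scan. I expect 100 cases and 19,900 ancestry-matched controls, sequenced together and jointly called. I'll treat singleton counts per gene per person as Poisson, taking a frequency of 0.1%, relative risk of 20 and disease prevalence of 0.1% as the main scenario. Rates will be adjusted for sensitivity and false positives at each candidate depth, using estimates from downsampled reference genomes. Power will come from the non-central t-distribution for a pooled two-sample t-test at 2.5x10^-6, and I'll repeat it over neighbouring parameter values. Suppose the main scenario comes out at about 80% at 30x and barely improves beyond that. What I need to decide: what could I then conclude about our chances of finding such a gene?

The non-central t calculation assumes that the difference in means is roughly normal, and pooling takes the variance almost entirely from controls. Normality needs a reasonable number of carriers in each group. At a 0.1% carrier frequency, I expect about 20 among controls, but among cases only 0.1 under the null and two with a relative risk of 20.

That is far too few. The t-test would declare significance at about two case carriers, which happens by chance roughly 0.5% of the time, some 2,000 times my intended threshold. An exact test needs about five, or occasionally four. With two expected, I would see at least five about 5% of the time and at least four about 14%.

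I therefore cannot conclude that we have an 80% chance. Valid power is roughly 5–10%, and the plateau at 30x only means that extra depth finds few additional singletons. I should recalculate by simulating counts with an exact test, and plan on recruiting several times as many cases.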